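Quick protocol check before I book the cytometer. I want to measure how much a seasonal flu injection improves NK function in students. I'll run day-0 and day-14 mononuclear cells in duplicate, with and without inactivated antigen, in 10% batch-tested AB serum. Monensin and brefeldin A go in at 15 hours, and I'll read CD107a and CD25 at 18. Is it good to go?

Best answer: Your treatment can act through both the cells and the fluid around them, and you're replacing that fluid with a standard one that is already active. Any endpoint that mainly answers to the fluid will then tend to start high and stay put.

AB serum from adults carries anti-influenza IgG, which supports both your endpoints on day 0. You could see a slight CD107a gain and no CD25 gain, and wrongly report that the injection does almost nothing. CD25 is no fallback for detecting T cell help: removing IgG or blocking the type I interferon receptor lowers it, whereas neutralising IL-2 doesn't detectably do so.

Add IFN-γ as your primary cellular readout, and run intact and protein G-depleted portions of your lot side by side. Since the picture varies between labs, verify that depletion lowers CD107a and CD25 but spares IFN-γ. Stratify by cytomegalovirus status, because carriers show little IFN-γ boost. Then add a six-hour CD107a plate with split antigen, comparing each student's two plasma samples on the same day-0 cells, and determine the direction of change for each vaccine type.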